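An enzymologist would naturally assume that a working enzyme shows up in its standard assay. Yet I read that domains which activate amino acids can be silent in isotope exchange, probably because the label appears only when the reaction runs backwards, and some barely reverse. Trapping the forward product reveals them.

Likewise, egg-laying neurons in young adult worms expressing APOE4 can fail without breaking or dying. Their axons become kinked, for unknown reasons, which a tally of lost cells overlooks. Both tests demand an event that the real effect needn't include.

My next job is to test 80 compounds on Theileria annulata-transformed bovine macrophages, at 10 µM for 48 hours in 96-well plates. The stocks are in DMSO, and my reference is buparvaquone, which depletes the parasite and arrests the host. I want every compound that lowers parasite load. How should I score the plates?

Host viability is tempting, but it too demands a further event, and any real effect that stops short would vanish. Parasite loss is my forward reaction or kinked axon, and host arrest is my reverse reaction or dead neuron. I would undercount hits.

In fact, a compound can cut Theileria load about as much as buparvaquone while the host grows normally for days, perhaps sustained by the remaining parasites. Nobody knows how often, so I can't call anything inactive without measuring the parasite.

I'll image every compound beside vehicle and 50 ng/mL buparvaquone, staining with DAPI and for the parasite nuclear marker H3K18me1. I'll count parasite nuclei in at least 50 cells per condition, in three experiments. A hit must fall three standard deviations below vehicle, whatever the host count. Where host numbers also drop, I'll test toxicity on uninfected cells.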